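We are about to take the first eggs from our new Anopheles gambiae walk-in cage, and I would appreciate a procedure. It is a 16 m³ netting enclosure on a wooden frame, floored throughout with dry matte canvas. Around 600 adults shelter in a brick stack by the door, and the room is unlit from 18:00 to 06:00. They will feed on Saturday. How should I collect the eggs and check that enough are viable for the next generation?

You can start with a standard wet dish and your existing dark period. The thing I check in a cage this large is the flooring. Where it is shiny metal, females often deposit eggs on it in the dark, apparently taking it for water, and I would keep a dim lamp trained on the dish overnight. Your floor is dry matte canvas, so that reflective surface is absent and there is no reason to install a lamp at the outset.

1. After Saturday's meal, check that plenty of females are engorged. Keep sugar available and the bricks damp, without wetting the canvas.
2. On Monday or Tuesday, fit a thoroughly wet sponge into a Petri dish roughly 16 cm in diameter. Spread filter paper on top, in contact with the sponge. One dish should serve your population.
3. Put it next to the brick stack before 18:00. This keeps it close to resting females and lets you retrieve it without walking through the cage.
4. Close up and leave the mosquitoes undisturbed on their normal light schedule.
5. Lift the dish out in the morning. As with any new cage, glance over the floor for spills and stray eggs, which is a simple way to confirm that the arrangement suits your colony.
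6. Count the eggs under magnification while keeping the paper moist. Record the total along with the feeding and collection dates.
7. Set aside about 200 counted eggs in a cup of rearing water and move the others to your usual trays.
8. Three days later, work out the proportion of the sample that hatched. Around 85–90% is attainable for a well-established colony.

Multiply that proportion by the egg total to estimate your starting larvae, then allow for your usual losses before adulthood. If the result falls short of the number of adults you want, feed again and take another collection.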